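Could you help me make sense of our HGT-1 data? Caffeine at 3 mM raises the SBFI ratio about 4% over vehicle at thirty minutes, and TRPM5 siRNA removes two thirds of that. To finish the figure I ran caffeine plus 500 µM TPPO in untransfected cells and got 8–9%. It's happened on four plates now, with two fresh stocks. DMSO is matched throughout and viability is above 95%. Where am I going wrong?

Your technique is probably fine, and what's missing is a TPPO-only control. At 500 µM, TPPO itself raises the SBFI ratio in HGT-1 cells about as much as 3 mM caffeine, so the two together would give your 8 to 9%. The mechanism is uncertain, but its IC50 at human TRPM5 is about 12 µM, so 500 µM leaves plenty of room for off-target effects on sodium handling, even in viable cells. The result doesn't overturn your knockdown.

On the next plate, run 0, 10, 30, 100 and 500 µM TPPO, each with and without caffeine, and compare each caffeine response with its own TPPO-only control. Include dye-free cells and inspect the raw 340 and 380 nm signals.

If 500 µM TPPO alone gives 4 to 5%, as I'd expect, the effects are additive and subtraction won't reveal a block. If it gives about 7 to 8%, it may be blocking caffeine's effect on top of a raised baseline. A shift in dye-free wells suggests an optical artefact, so look for precipitate. You can also try TPPO and the combination in knockdown cells, where a persisting enhancement would argue for another target.

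Should a lower dose inhibit without moving the baseline, finish the figure with the full concentration series, including the reversal at 500 µM. Otherwise, report the TPPO result and support TRPM5 with a second independent siRNA or an siRNA-resistant rescue, either of which is stronger evidence than this inhibitor. Nicotine isn't a clean substitute, because it lowers resting sodium in these cells.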